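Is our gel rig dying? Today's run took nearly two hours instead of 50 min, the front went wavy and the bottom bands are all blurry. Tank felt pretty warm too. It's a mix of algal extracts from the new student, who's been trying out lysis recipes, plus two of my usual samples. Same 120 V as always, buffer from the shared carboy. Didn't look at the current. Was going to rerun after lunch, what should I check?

Your rig is probably fine. I'd suspect salt or detergent in the student's extracts first, then wrong or reused carboy buffer.

- Make fresh running buffer, without adjusting the pH, and check that the inner chamber doesn't leak.
- Ask what's in the lysis recipes. Guanidine and potassium precipitate SDS, while high salt or Triton distorts neighboring lanes too.
- Look at the old gel. Distortion centered on the algal lanes implicates the samples, while uniform trouble suggests buffer.

After lunch, run just your samples and a ladder in fresh buffer, noting the current. If that's normal, clean up the extracts by methanol/chloroform precipitation, which also removes pigments and lipids, before adding them back. If it's still slow, try another gel batch, then swap the electrode assembly and power supply.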